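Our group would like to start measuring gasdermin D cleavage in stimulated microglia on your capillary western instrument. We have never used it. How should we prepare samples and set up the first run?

Start with a titration run using the 12–230 kDa module, untreated microglia and a positive control, such as LPS (100 ng/mL, 4 hours) followed by nigericin (10 µM, 45 minutes).

Lyse attached and floating cells together in a small volume of RIPA with protease inhibitors, clarify, and aim for at least 2 mg/mL. Add one part 5× fluorescent master mix to four parts diluted lysate, heat at 95°C for 5 minutes, and load 3 µL. Spin the plate to remove bubbles.

Using default settings, test 0.2, 0.5 and 1 mg/mL against antibody at 1:10, 1:50 and 1:250, including no-primary and no-lysate controls. Choose conditions where signal scales with protein. Expect peaks near 53 and 31 kDa, though apparent sizes can shift. If the fragment is faint, try a species-matched, cleavage-specific antibody.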